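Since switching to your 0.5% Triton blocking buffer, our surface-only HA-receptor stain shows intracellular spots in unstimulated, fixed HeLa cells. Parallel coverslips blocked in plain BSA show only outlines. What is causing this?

The Triton is the cause, and that buffer was the wrong recommendation for a surface stain. At 0.5% it permeabilizes membranes, letting the HA antibody reach receptors normally present in endosomes and the secretory pathway. Go back to plain BSA, and keep detergent out of the antibody dilutions and washes too. Use fresh coverslips, since the permeabilization is irreversible.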